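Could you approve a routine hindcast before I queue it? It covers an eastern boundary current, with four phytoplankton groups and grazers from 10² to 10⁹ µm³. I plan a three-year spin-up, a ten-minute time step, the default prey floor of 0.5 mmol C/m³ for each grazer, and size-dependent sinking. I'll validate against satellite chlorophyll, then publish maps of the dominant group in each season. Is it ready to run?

You are applying one limit across seven orders of magnitude of consumer size, and then checking only a total. When unequal rivals get the same shelter from predation, the better competitor can expand at the others' expense, and their sum may show nothing amiss.

The rivals here are cyanobacteria and larger algae, and the sum is chlorophyll. Your default floor probably gives small cells more protection than they should have. The run could pass validation and yet produce maps with tiny phytoplankton dominating the coast and diatoms in last place.

I'd make two changes before submitting it. First, let the floor rise with grazer volume, since that permits coastal diatom dominance where shared refuges fail to. Use T = a·V^0.27 mmol C/m³, with V in µm³ and a = 0.012, giving your grazers floors from roughly 0.04 to 3. Only preference-weighted prey above T should enter the feeding response. Queue otherwise identical runs with a = 0.025 and with the default, because the scaling isn't yet experimentally confirmed.

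Second, validate what you mean to publish. Chlorophyll can't establish composition, so select the run by its agreement with measured group biomass from coast to open water, the seasonal order of the groups, and the local zooplankton-to-phytoplankton carbon ratio.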